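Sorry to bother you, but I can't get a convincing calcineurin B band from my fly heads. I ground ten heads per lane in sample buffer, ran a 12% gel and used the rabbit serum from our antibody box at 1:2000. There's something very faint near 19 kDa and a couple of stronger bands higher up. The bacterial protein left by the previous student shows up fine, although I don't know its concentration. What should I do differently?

I'd change the transfer first. Your faint 19 kDa band is probably right, and small, acidic calcium-binding proteins like calcineurin B are easily lost from membranes. Use 0.2 micron PVDF and wet transfer for 30 to 45 minutes at 100 V, in cold buffer with 20% methanol, 2 mM calcium chloride and no SDS. Then fix in 0.2% glutaraldehyde in PBS for 20 minutes and rinse before blocking. Leave a duplicate strip unfixed in case fixation harms the epitope.

The serum may also be weak, which a heavily loaded standard would hide. Estimate the bacterial protein against BSA on a Coomassie gel, then blot 0.3 to 30 ng. If only the highest amounts show, try 1:500 overnight at 4 °C, or affinity purify the serum on a strip of that protein.

Ten heads is plenty. Run them on a 15% gel, with 5 mM EGTA in both samples and standard, since calcium shifts this protein's mobility.

The upper bands are probably cross-reactions, so cut the membrane at about 30 kDa and expose the bottom longer. Your band should vanish when you preincubate the serum with the bacterial protein, although RNAi is better proof. Flies have two calcineurin B genes, so check which protein the serum was raised against before choosing a knockdown or replacement antibody.

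If a few nanograms of standard show well but the heads stay faint, check whether the immunogen was an N-terminal peptide. Calcineurin B is myristoylated in flies but not in ordinary E. coli, and the fatty acid may mask a nearby epitope even after SDS. An antibody against another region would test that.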